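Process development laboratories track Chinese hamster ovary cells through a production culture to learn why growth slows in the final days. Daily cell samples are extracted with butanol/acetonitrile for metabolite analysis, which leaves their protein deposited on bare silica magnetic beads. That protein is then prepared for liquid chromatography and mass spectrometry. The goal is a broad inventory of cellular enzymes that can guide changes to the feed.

Release the peptides with a heat-stable rapid trypsin at 60 °C. The familiar alternative, a night on the bench with ordinary trypsin, can forfeit a fifth to a quarter of the protein identifications. It also tends to give fewer missed cleavages, which hides the loss, since that statistic ignores whatever stays on the silica.

For every 100 µg of protein, take up the beads in 100 µL of rapid digestion buffer supplemented with 5 mM TCEP and 20 mM chloroacetamide. For routine monitoring, add 4 µg of rapid trypsin and mix at 1,000 rpm for 60 minutes at 60 °C. When depth matters more than enzyme cost, use 10 µg for 40 minutes. Draw off the liquid, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

The gain has not been established across cell lines. Qualify the procedure against your existing digest using about four matched replicates of each, and choose on identifications, sequence coverage and quantitative precision. Do not let cleavage completeness decide.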